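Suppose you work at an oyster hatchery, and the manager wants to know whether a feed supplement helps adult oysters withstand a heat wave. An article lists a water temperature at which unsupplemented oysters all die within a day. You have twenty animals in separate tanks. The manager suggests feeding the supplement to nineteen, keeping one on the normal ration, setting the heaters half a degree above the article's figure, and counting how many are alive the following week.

Ask how many oysters that word "all" covers. It might be one. When n untreated animals all die, the 95% upper bound on survival is 1 − 0.05^(1/n), so one death leaves room for 95% survival. Slightly hotter water settles nothing. If half can survive anyway, a useless supplement gives you nine or ten apparent rescues, and your lone control dies on a coin toss. Until you have verified lethality in your own tanks, expect living controls. Randomize ten to each ration, apply Fisher's exact test, and accept that only large benefits will show.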